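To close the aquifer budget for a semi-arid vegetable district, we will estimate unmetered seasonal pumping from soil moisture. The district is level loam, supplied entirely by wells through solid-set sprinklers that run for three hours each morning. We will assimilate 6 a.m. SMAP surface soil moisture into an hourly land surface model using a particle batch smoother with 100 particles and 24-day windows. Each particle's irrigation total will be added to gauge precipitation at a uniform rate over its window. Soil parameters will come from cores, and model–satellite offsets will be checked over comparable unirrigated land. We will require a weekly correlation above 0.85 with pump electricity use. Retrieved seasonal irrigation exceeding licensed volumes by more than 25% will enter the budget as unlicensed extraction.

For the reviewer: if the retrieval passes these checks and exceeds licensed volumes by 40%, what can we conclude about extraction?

The sprinklers deliver a day's water in three hours, whereas the model spreads it over twenty-four. That matters because SMAP senses only the top few centimetres, at one time of day. Real water wets that layer sharply, then evaporates or moves down into the root zone. The modelled water arrives at one eighth of the rate and keeps the surface moderately damp all night. Equal volumes can therefore give quite different readings at 6 a.m.

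If the sprinklers run just before or during the overpass, the satellite sees the surface near its wettest, and the smoother will probably favour particles with too much water. If they start afterwards, it sees soil that has dried for most of a day, and the estimate will probably be too low. The proposal does not say which applies. Because the schedule repeats daily, the error will not average out over a season.

Several other explanations are less troubling. Supply entirely from wells excludes canal water, level loam makes substantial runoff unlikely, and the gauges account for rain. The cores constrain soil properties, but correct properties cannot repair incorrect timing.

Neither validation check addresses this problem. Unirrigated land has no sprinkler pulse to misrepresent. Correlation with electricity shows that the retrieval follows busy and quiet weeks, but an estimate that is always 40% too high correlates exactly as well as a correct one. Indeed, an upward bias of only 12% would turn a true excess of 25% into the reported 40%.

Water reaching the soil also differs from water lost by the aquifer. Some pumped water evaporates as spray or from leaves, while some drains below the roots and may eventually return as recharge. These act in different directions on the budget and cannot be assumed to cancel.

I am confident that the result would support the weekly pattern of pumping, but it would establish neither the amount nor the existence of unlicensed extraction. Before any excess enters the budget, I would require the retrieval to be rerun with irrigation applied during the actual sprinkler hours, and its seasonal total to be checked against electricity converted to volume using flow measurements at representative wells.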